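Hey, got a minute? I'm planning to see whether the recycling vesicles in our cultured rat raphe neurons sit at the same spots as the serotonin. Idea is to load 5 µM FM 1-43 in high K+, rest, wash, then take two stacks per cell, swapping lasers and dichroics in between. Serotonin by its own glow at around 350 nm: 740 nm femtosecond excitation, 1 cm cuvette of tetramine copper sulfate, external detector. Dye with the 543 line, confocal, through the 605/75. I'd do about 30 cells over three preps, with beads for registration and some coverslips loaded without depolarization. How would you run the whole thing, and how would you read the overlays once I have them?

Let's start with what the external detector sees, which is anything excited at 740 nm that gets through the cuvette. FM 1-43 will be two-photon excited, so if its emission leaked, every bright dye spot would seem to contain serotonin. But it emits mainly from about 550 to 700 nm, right where tetraammine copper absorbs. At roughly 0.1 M or more, a centimetre gives several orders of magnitude of attenuation, so leakage is unlikely to matter. Serotonin, in turn, isn't excited at 543 nm.

What would we see with no serotonin? Mostly NAD(P)H, whose blue edge can pass the filter. Concentrated serotonin stores should stand out above it, and mitochondria shouldn't take up this dye, so it would tend to dilute overlap. We can check the bright spots by depleting a sister coverslip with reserpine.

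We could also lose true overlap if vesicles move during the swap, which beads won't reveal. Displacements approaching a spot's width would matter, so we keep the swap short and repeat the dye stack in a few cells to measure them.

So we can run this essentially as planned. We load, rest, wash well and take the dye stack first, since the femtosecond beam can bleach it. Then we take serotonin and register in three dimensions with the beads. The coverslips loaded without depolarization set our dye background, and a look at dye-loaded non-neuronal cells confirms the blocking. We pick spots independently in each channel and report the matched fraction in both directions, per prep, against random placement within the cytoplasm. Overlap above chance means recycled membrane sits at serotonin stores, within optical resolution, though not necessarily in the same vesicle. We should expect partial overlap, with serotonin-only spots being stores that didn't cycle and dye-only spots being endosomes or unfilled vesicles.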